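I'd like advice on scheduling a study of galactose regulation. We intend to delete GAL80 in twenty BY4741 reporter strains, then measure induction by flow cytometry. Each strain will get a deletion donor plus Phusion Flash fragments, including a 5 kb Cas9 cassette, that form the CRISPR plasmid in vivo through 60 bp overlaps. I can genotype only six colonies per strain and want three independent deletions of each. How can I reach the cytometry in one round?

Your schedule depends on the edited fraction. Phusion-made Cas9 assembles poorly, and incomplete plasmids still support colonies, so many strains could fall short.

Before transforming, re-amplify each cleaned, diluted fragment using 20-base primers at its tips, since tailed primers cannot reveal missing overlaps. A complete plasmid should amplify and a blank should not. If a fragment fails, or you cannot test, make all plasmid fragments with PrimeSTAR GXL. Although less accurate, it gives about half again as many edits per colony screened. Then genotype your six and take confirmed deletions to cytometry.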